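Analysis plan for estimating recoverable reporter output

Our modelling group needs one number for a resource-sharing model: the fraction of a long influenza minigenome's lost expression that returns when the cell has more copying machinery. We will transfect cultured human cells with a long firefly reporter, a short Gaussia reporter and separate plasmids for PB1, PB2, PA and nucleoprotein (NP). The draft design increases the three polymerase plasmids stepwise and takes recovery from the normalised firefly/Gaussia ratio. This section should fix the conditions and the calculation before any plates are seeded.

Increase NP along with PB1, PB2 and PA at every step, and calculate recovery from raw firefly in co-transfected wells. In HEK 293T cells with reporters carrying the WSN NP segment's untranslated regions, raising polymerase alone moves the ratio towards balance while lowering raw expression, especially of firefly. The draft would therefore hand the modellers a gain where output had fallen. Raising all four plasmids increases raw firefly and lifts the ratio roughly tenfold, although some suppression may remain. If our cells or constructs differ from these, we will treat the same mismatch as possible and use the same design.

1. The baseline in 96-well plates will be 50 ng of each of the four support plasmids and 50 ng of each reporter.
2. Higher doses will multiply all four support plasmids by the same factor, with reporter amounts fixed. We will add pUC18 so that every well receives equal total DNA.
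3. Each dose will include firefly alone, Gaussia alone and both together, in four replicate wells apiece. We will read luciferase at 24 hours.
4. For each dose, we will divide the co-transfection firefly/Gaussia ratio by the single-transfection ratio. A value of one indicates balance.
5. We will report each of the four raw signals relative to its baseline: firefly alone, firefly with Gaussia, Gaussia alone and Gaussia with firefly. An improved ratio will count as rescue only if co-transfected firefly rises.
6. The recovered fraction will be (F − F0)/(S0 − F0). Here F is mean co-transfected firefly at the tested dose, F0 is its baseline value, and S0 is baseline firefly transfected alone. A negative value means further loss, whatever the ratio shows.

The modellers will receive this fraction for the four-plasmid dose with the highest co-transfected firefly signal, together with the plasmid amounts that produce it.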